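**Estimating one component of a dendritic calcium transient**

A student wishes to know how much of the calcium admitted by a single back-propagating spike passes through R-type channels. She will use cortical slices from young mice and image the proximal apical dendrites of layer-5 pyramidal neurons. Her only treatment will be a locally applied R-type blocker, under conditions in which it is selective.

A hasty estimate would credit a channel with the entire change in calcium even when its blocker had also altered the spike. In these dendrites, that problem arises with N-type block, which widens the spike and raises calcium, and with ML218 plus NNC 55-0396, which reduces both spike height and calcium. The remaining channels then experience a different voltage, and the result can be called only a drug-sensitive fraction.

This student, however, is blocking only R-type channels, and R-type block does not detectably reshape single spikes at this site. The other channels receive essentially the same stimulus in both conditions. Because her block is also selective, ordinary subtraction is appropriate.

1. Let the indicator equilibrate, so that continued loading is not mistaken for a drug effect. A low-affinity indicator keeps the signal roughly proportional to calcium entry.
2. Evoke several well-separated single spikes. Subtract background, express each transient as ΔF/F, and average the trials to obtain the control amplitude.
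3. Apply the blocker, allow its effect to level off, and repeat the measurement on the same stretch of dendrite with the same settings.
4. Follow the same schedule with vehicle in other cells to reveal any bleaching or rundown.
5. Calculate (control − blocked)/control for each cell, allow for any drift seen with vehicle, and give the mean with its confidence interval.

Blocker effects are not uniform across laboratories and preparations, so anyone carrying this procedure to another cell type or site should compare local spike height and width before and after the drug. The present experiment needs no additional BK channel block, which is reserved for N-type tests, rising calcium or early spike widening.

The student should subtract as planned and report the result as the approximate R-type share of single-spike calcium entry in the proximal apical dendrite.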